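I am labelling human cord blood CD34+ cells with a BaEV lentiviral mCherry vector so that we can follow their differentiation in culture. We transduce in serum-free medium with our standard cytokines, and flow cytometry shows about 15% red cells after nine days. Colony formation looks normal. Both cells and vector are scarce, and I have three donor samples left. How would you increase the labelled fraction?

A transduction percentage reflects the medium's viscosity as well as the vector dose. Standard media sit near 0.8 centipoise (cP), while BaEV delivery to NK cells is several times better around 3 cP. Blood stem cells seem to respond too, although this is tentative. Since raising the dose uses vector inefficiently, I would spend a few cells testing viscosity first.

1. Make a 3% solution of approximately 56 kDa methylcellulose in your basal medium. Do not substitute semisolid colony medium, which is far too thick.
2. Measure a 0.1–0.8% series by capillary viscometry at 37°C, and interpolate on a log viscosity scale to find 2, 3 and 5 cP.
3. Divide each donor's sample among those conditions and your current one. Calculate stock volume as total well volume × desired percentage / 3, counting every addition.
4. Keep your cytokines, use the same nonsaturating vector dose throughout, and add no enhancer. Wash after 24 hours.
5. Count live red cells on day nine.

Adopt the best condition only if colony formation and differentiation are preserved.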